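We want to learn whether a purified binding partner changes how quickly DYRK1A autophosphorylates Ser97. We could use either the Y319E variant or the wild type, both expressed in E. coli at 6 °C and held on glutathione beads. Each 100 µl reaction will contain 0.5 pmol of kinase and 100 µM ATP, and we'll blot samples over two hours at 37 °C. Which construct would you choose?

One might fear that the kinase will exhaust its ATP over so long an incubation, but you have a 20,000-fold molar excess.

The choice really turns on what else is suspended when you suspend the step of interest. In an ordered process, one blanket treatment can halt both that step and an earlier one that licenses it. A natural sequence then offers no advantage, because the protein is in no condition to proceed.

Your blanket treatment is cold, and the licensing event appears to be tyrosine phosphorylation in the activation loop. This account is only probable, but it is established that cold-expressed wild type fails to gain p-Ser97 with ATP. With no reaction to slow, an inhibitory partner would look inert. Nor would a band shift or a good peptide assay reassure me, as wild type gives both regardless.

Choose Y319E. The cold keeps its starting p-Ser97 low, yet it responds to ATP, probably because its acidic residue mimics the earlier modification. Y319D is a fallback, whereas the matching Tyr321 mutants aggregate. Keep the 24-hour induction at 6 °C, purify cold, and skip phosphatase treatment. The mutant probably captures only part of the folding intermediate's behaviour, so any effect will eventually need confirming on wild type during translation. For now, verify the mutant's gain against a no-ATP tube, and then compare its time courses with and without the partner.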